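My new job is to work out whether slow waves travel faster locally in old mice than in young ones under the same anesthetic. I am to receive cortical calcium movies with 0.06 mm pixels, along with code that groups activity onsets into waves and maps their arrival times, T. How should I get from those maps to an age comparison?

I'll compute v = 1/|∇T|, but one grid won't settle this. In such recordings, coarser sampling can swap which group looks faster despite identical processing. It can also make fronts look more planar, so tidy coarse maps won't reassure me. Nor can I assume that my smallest pixels give the truth.

I'll therefore bin the movies by factors of 1 through 9, redo detection with clustering rescaled each time, and graph speed against pixel size for both ages. I'll claim an age difference only for the spacings where it holds, and describe any crossover as scale-dependent.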